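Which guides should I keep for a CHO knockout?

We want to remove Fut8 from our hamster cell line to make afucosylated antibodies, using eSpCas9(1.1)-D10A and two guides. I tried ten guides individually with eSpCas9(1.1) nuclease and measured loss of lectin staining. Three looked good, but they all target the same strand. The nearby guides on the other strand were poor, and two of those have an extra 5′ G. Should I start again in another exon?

Keep all ten for now and screen them as pairs with your nickase. A guide that is poor with a high-specificity nuclease, including one with an extended or truncated spacer, can make an excellent D10A partner. The nuclease needs both HNH and RuvC to cut, whereas D10A uses only HNH. That may be the explanation, or a strong partner may compensate.

List every opposite-strand pair with PAMs facing outward and spacing up to about 100 bp. Transfect each in three independent replicates, alongside non-targeting and single-guide nickase controls, at equal total DNA. Measure the transfected fraction around day 3 and lectin staining around day 10, then calculate:

Score = (lectin-negative fraction − non-targeting background) / transfected fraction.

Discard a guide only if all its pairs clearly lose, never for its nuclease result or length alone. Repeat the leaders and sequence across both nicks.

The evidence for rescue covers only a few targets in human cells, so your screen is the check for CHO. That applies especially if those extra Gs mismatch the genome.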